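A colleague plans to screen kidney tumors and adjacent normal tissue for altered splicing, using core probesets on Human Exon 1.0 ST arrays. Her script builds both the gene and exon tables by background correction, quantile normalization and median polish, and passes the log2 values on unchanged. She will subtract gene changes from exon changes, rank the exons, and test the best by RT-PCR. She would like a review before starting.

Both tables come from the same three steps, which together are RMA, and no offset is added. That matters because these arrays give skewed calls when IterPLIER gene signals are paired with PLIER exon signals, with 16 added before logging. Up-regulated genes then appear to skip exons, and down-regulated genes appear to include them. With RMA at both levels, the splicing index is nearly uncorrelated with gene change, so she has nothing to reprocess. Her RT-PCR step already covers the confirmation that individual events need. The plan should go ahead as written.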